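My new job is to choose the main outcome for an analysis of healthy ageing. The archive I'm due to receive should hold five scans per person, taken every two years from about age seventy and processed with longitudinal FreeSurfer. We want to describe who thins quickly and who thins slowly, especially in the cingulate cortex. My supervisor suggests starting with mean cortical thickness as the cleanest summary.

I shouldn't expect the mean to be much cleaner. For change, it is about as reliable as a middling region or slightly better, probably because averaging shrinks real differences in slopes along with the noise. Our real asset is the eight-year span, which should give reliability near 0.8, against about 0.25 for two years. I'll use all of it.

With follow-up this long, I can calculate reliability directly. For every measure, I'll fit each person's line on a percentage scale, with time in years. E is the pooled sum of squared residuals divided by the number of scans minus two per person. T is each person's sum of squared deviations of scan times from their mean, which is 40 for complete attendance. S is the variance of the slopes, adjusted for age, sex and scanner, minus average E/T. Reliability is then S/(S + E/T), assuming straight-line change and independent errors.

The cingulate fits our question, so it will be primary. I'll bootstrap participants and rank mean thickness among the regions on S/E. If it stays near the top, I'll add it as a particularly reliable secondary outcome. Otherwise, I'll proceed with the cingulate alone.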